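Lysine hydrochloride has the job of stopping glutaraldehyde from cross-linking a sample. You might pour in plenty, but the coloured reaction product forms fastest at a middling dose, probably because the accompanying salt slows things down. By the next day, high doses all look alike. The general point is that a generous setting can overshoot, and you discover this by watching the process unfold.

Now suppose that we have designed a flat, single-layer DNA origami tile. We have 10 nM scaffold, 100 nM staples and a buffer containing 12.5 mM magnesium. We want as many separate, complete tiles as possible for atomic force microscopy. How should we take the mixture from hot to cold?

We have a setting to choose, and it is tempting to be lavish. Yet whatever exceeds the reaction's needs is free to do something else. For lysine dose, read warm time. Multilayer origami can fold in one to four hours, and longer incubation mainly adds clumps, probably as finished objects associate. Our tiles might suffer likewise, though the chemistry differs from lysine's.

So watch them fold. Denature at 67 °C and record scattered light for half an hour at each descending degree. Large rises mark the window, and the time to plateau sets each dwell. Program 15 minutes at 67 °C, those steps alone, and rapid cooling to 4 °C. Because aggregates also scatter, compare this with a long ramp by gel and imaging.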